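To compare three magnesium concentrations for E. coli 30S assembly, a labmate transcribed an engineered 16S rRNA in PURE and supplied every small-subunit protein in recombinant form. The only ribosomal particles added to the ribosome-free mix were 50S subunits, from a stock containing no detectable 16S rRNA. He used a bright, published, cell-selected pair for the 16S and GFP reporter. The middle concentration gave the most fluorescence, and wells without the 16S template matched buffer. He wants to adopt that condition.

His reading is sound, and he can use the middle concentration.

A reporter of this kind becomes misleading when native 30S subunits share the reaction, typically because they are needed to make a ribosomal protein. They may initiate at its orthogonal Shine–Dalgarno site and produce fluorescence that gets credited to new subunits. The extent differs among labs, from nothing detectable to about a tenth of normal expression, so it has to be checked locally in such mixtures.

Here the proteins came ready-made and the only particles added were clean 50S subunits. There is no native 30S population to read the reporter, and the dark wells without 16S template agree with that. GFP therefore reflects subunits assembled in the tube. Redesigning the binding site would gain nothing and could cost signal, so the bright pair is a sensible choice.

He should subtract each condition's blank, compare replicate time courses over the same interval and report the best condition as usual. Because magnesium also affects transcription and translation, the optimum describes the coupled reaction as a whole.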